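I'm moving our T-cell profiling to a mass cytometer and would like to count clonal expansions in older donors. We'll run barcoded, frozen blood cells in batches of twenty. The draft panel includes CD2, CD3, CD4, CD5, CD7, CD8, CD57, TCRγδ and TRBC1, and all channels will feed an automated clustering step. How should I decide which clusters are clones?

Notice that the channel you would use to judge uniformity also helps to create the groups. Whenever objects are grouped by a measurement, each group tends to look uniform in it, even if the signal is spurious. And if that measurement detects just one of two possible types, a group with intermediate values can't safely be assigned to either.

Your algorithm could therefore collect TRBC1-dim cells into a neat island that looks like a clone. In fluorescence cytometry, dim subsets are a common artefact of staining for TRBC1 alone, and they occur in benign samples. The mechanism is unknown, so I can only suspect that metal-tagged antibodies will do likewise. If they do, you will overcount expansions.

Treat a dim cluster as indeterminate until it has separate support. Add TRBC2 to the same cocktail, remove γδ cells, and cluster with both TRBC channels left out. Then plot one isoform against the other for each candidate with at least 200 events. A restricted cluster should be dominated by one, while a polyclonal cluster should contain both. The fluorescence criterion is a TRBC2:TRBC1 ratio below 0.18 or above 5.7, which you will need to test on your instrument with polyclonal controls and known clones. If you can't get a working TRBC2 conjugate, sort the matching phenotype from a spare vial for TCR gene rearrangement testing before counting it.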